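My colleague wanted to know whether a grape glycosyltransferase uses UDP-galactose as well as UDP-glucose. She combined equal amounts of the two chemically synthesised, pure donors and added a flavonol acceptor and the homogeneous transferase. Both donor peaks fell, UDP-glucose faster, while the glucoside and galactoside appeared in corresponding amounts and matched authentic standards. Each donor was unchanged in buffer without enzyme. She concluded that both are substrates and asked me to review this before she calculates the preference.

Her conclusion is sound, and she can proceed with the ordinary competition analysis.

Falling peaks can mislead when an isomer mixture has been generated with an epimerase. Activity that survives ultrafiltration can then convert a rejected isomer into the accepted one, so both disappear through a single reaction. Her donors were made chemically and mixed by hand, so there was no epimerase to carry over. The transferase is pure, the donors are stable, and each loss is accounted for by its own product. She has no need for a filtrate test or a further purification.

She can obtain the preference as follows.

1. Convert the donor peak areas to concentrations using their calibration curves.
2. For each sample, divide the remaining concentration of each donor by its starting concentration. Call these fractions fGlc and fGal. Her enzyme-free controls show that no correction for breakdown is needed.
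3. Use samples in which both donors have fallen measurably and both remain well above the quantification limit. Very small losses and nearly exhausted peaks make the calculation noisy.
4. Calculate the ratio of specificity constants as (kcat/Km for UDP-glucose)/(kcat/Km for UDP-galactose) = ln(fGlc)/ln(fGal). This holds because the two donors compete for the same enzyme in the same tube, so each is consumed in proportion to its concentration multiplied by its specificity constant.
5. With several time points, plot ln(fGlc) against ln(fGal) and fit a straight line through the origin. The slope is the ratio, and independent replicate reactions provide its uncertainty.
6. Report the ratio with the acceptor, its concentration, the pH and the temperature. The calculation gives a relative preference and does not supply separate values of kcat or Km.

She should state that the enzyme accepts both donors and prefers UDP-glucose under these conditions.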